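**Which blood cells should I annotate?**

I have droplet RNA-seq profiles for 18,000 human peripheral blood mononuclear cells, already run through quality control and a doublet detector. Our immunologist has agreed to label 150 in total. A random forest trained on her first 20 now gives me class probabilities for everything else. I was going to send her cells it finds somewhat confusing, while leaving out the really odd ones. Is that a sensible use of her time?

The common instinct is to pick around the 75th percentile of uncertainty to dodge doublets, but on cleaned data that tends to do worse than picking at random. You cannot count on keeping even part of the benefit.

Send her the most confusing cells. Rank the unlabeled ones by entropy, H = −Σ p log₂ p, using your class probabilities. Have her label the top ten, then retrain and rerank until you reach 150. Let her veto individual artifacts. If many doublets survived your detector, clean again first, because this ranking isn't established under heavy contamination.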